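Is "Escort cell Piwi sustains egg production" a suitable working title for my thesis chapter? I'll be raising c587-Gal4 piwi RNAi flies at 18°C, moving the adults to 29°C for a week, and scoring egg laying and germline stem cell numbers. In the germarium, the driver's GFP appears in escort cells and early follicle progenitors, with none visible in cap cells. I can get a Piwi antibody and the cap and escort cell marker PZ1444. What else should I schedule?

Schedule Piwi staining before choosing that title. In Drosophila germaria, this knockdown reduces Piwi in the nonfluorescent cap cells even with cool rearing, and those cells also support stem cells. Dissect knockdown and driver-only females on both sides of the temperature shift, and recognize cells by PZ1444, location and shape. Judge cap cells against control cap cells, since they naturally have less Piwi than escort cells, and check that those controls clearly exceed background. Treat the other types likewise. Use "Somatic Piwi" in your working title, and ascribe any defect to one or more of the depleted types.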